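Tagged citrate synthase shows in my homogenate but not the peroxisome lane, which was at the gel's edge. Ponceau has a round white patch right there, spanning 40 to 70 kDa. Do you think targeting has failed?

No, this blot can't tell you that. A round white patch on Ponceau is almost certainly an air bubble that blocked transfer, and citrate synthase, at roughly 50 kDa plus a small tag, would run right inside it. Reprobing won't help because the protein never reached the membrane.

Rerun the samples with the peroxisomes in a central lane. Assemble the sandwich wet, roll out bubbles after adding each layer, and check that the pads press evenly out to the edges. Stain with Ponceau before blocking, and carry on only if that region is evenly stained. If you have enough material, load 5 to 10 µg of peroxisomal protein beside the homogenate and the supernatant from the organelle spin. Probe for a matrix marker too, remembering that catalase runs at a similar size and is easiest to read on a duplicate blot.

If the band is still missing after a clean transfer with a strong marker signal, check where your tag sits. Plant peroxisomal citrate synthases use an N-terminal PTS2 that is cleaved after import, so a tag there can hinder targeting or be removed. Yeast Cit2 uses a C-terminal PTS1, which a tag placed after it would mask. Most likely, though, a fresh transfer is all you need.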